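How much of a sample survives being prepared? Two proteins joined by opposite charges can enter a gel filtration column together and leave separately. Salt weakens their grip while the column dilutes them, and the experimenter concludes that they never bound.

Immunologists face something similar when they loosen macrophages from plastic with enzymes. Prolonged warm treatment dims the surface marker CD11b, probably by clipping it, and the cells seem naturally poor in it. In each case, a loss during handling passes for biology.

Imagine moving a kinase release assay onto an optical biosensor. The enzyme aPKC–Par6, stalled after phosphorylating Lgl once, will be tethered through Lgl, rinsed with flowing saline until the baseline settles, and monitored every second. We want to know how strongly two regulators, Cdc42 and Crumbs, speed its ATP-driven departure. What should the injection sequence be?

A steady rinse is a separation, and it carries away whatever lets go. It acts like the column or the enzyme bath, with the kinase's spent fuel, ADP, as the vulnerable component. On beads, this complex behaves as if isolation has mostly emptied its nucleotide pocket. ATP alone then frees about four fifths within minutes, bypassing the slow ADP exit that the regulators seem to assist. A sensor may likewise make them look feeble.

The bead remedy is to restore the stalled state, and it is the place to start. Flow 10 µM ADP with 10 mM magnesium chloride over the surface at 16 °C, and keep both present when injecting 100 µM ATP, with or without regulators. Check the transfer against a surface given no ADP: loading should suppress release by ATP alone, and the regulators should bring it back.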